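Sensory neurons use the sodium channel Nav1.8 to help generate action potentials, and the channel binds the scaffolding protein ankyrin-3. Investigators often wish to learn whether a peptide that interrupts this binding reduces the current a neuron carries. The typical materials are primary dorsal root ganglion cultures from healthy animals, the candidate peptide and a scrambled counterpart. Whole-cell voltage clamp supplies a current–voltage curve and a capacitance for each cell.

The customary experiment compares treated and control cells directly from the incubator, but it tends to miss active peptides. Loss of ankyrin-3 binding lowers conductance in sensitized or injured neurons while leaving resting ones essentially unchanged. Protein kinase A probably sends additional channels to the membrane, where ankyrin shields them from endocytosis. A useful assay must first create that state.

1. Find a peptide concentration that does not harm stimulated neurons. Apply it, or the scrambled version, 24 hours before recording.
2. Reserve a minority of coverslips as resting controls. Plan on 16 × (SD/difference)² cells in each stimulated group for 80% power in a single comparison.
3. Expose each remaining coverslip to 250 µM 8-Br-cAMP at 37°C for 30 minutes, and move it directly to the rig. This is the decisive step. Its effect may fade, so stimulate coverslips in turn and record from each for the same short period.
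4. Select cells smaller than 30 µm. Use sodium-isolating solutions with 500 nM tetrodotoxin, compensate 60–80% of series resistance, and interleave same-day controls.
5. Hold at −70 mV and deliver 100 ms pulses from −60 to +60 mV, spaced by 10 mV.
6. Obtain maximal conductance by dividing peak current density by the driving force, which is the voltage at that peak minus the sodium reversal potential.

Interpretation begins with the scrambled controls. Unless stimulation increased their conductance, a null result says little about the peptide. A pilot without tetrodotoxin shows the increase most clearly.

An active peptide may remove something like a third of stimulated conductance. Accept any reduction supported by the culture-adjusted confidence interval. Reject the peptide when a valid assay rules out a predefined minimum effect, and repeat ambiguous experiments. A decrease in resting cells suggests toxicity or direct block.

These expectations have a slender experimental basis and need local calibration. For other adaptor proteins, pilot both states.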